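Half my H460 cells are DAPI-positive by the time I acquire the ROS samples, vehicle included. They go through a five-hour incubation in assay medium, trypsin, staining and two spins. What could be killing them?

My first suspect is the five hours in assay medium, especially if it lacks serum or glucose or has the wrong buffer. Bicarbonate medium turns alkaline in room air, while bicarbonate-free medium acidifies in a CO2 incubator. Try treating in complete RPMI and using assay buffer only for staining.

Next comes harvesting, particularly if you stop trypsin with serum-free medium, which leaves it active. Trypsinize for two to three minutes, quench with serum, spin at 300 g for five minutes and resuspend gently with 1% BSA. Accutase is a gentler fallback.

Staining or solvent could also contribute. Keep DMSO near 0.1%, use a low probe concentration (about 1 µM for 20 minutes if it's MitoSOX), and acquire within 30 minutes. Add DAPI at 0.1 to 1 µg/mL just before running, since prolonged or heavy staining labels live cells too. A heat-killed control will show where truly dead cells sit.

To find the step in one afternoon, incubate wells in assay or complete medium and check viability in the dish, after trypsin, after staining and after the last spin, including any floaters. Fix the step where it drops, and aim for about 90% vehicle viability before trusting the ROS readings, because the survivors are probably stressed too.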